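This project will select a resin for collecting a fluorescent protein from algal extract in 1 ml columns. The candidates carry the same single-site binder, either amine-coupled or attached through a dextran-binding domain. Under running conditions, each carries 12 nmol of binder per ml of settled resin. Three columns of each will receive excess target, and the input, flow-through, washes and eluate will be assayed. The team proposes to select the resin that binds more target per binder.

The analysis will use the proposed ranking. Binding per ligand can mislead when an anchored fusion saturates at a lower molar density than chemical coupling achieves, because fewer ligands can more than cancel better orientation. Here both resins carry 12 nmol/ml in equal beds. Binding per ligand and capacity per column must therefore give the same order.

After 30 minutes of contact, bound target will be calculated as input minus flow-through and washes. This amount, in nmol, will be divided by the 12 nmol of binder in the column. We will report each column's value, together with the mean and spread for each resin.

The resin with the higher mean will be selected, provided that the difference exceeds ordinary variation between columns and the target elutes satisfactorily. The oriented version is expected to do better, since amine coupling can obstruct sites, but the measurements will decide. If the two are indistinguishable, ease of preparation will settle the choice.

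Routine loads will be set at about 80% of the selected column's measured capacity.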